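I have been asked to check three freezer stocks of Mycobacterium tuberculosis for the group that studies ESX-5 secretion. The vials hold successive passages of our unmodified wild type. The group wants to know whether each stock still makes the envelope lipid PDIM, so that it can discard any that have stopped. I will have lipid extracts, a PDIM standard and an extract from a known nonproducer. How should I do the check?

PDIM would be too little reassurance if these were viable ESX-5 core mutants. Those can keep the lipid while carrying a background defect that shows as hypersensitivity to ampicillin plus clavulanic acid, even after complementation. But these vials are wild type, nobody has selected for survival without an essential gene, and the only question is PDIM loss. Chromatography answers that directly. I will run equal amounts of each extract on a thin-layer plate beside the standard and the nonproducer, stain the lipids, and keep the stocks that show the PDIM band.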